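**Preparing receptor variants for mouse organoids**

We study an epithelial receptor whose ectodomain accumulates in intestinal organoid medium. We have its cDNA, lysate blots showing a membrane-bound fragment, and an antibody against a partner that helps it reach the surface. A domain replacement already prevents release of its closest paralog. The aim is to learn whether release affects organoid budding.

1. Treat the paralog's replacement as untested. Such designs can miss the cut and damage binding, as happens when the Robo1 Frazzled swap is applied to fly Robo3 in culture. That single example cannot predict our receptor's behavior.
2. Tag both ends and size deglycosylated fragments against truncation standards, because relatives may be cut in different places.
3. Make several small substitutions or deletions at the mapped site, since these are likelier to spare binding surfaces.
4. At matched expression, calculate fragment / (fragment + full-length) from the cytoplasmic tag. Require a clear decrease and less ectodomain in the medium to establish resistance.
5. Co-immunoprecipitate the partner and any known ligand, because a cleavage blot cannot reveal lost interactions.
6. Divide surface-biotinylated receptor by input, with and without added partner. Require the increase seen with wild type, since poor delivery alone could alter budding.
7. Move only passing variants into organoids and recheck cleavage there, where proteases may differ. If none passes, do not assign a budding defect to shedding alone.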